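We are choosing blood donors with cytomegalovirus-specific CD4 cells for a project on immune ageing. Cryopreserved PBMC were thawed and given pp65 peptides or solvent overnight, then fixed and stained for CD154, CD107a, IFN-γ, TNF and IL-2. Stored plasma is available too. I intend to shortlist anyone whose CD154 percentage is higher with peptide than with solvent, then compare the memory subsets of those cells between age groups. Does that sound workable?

**Best answer:** I would shortlist on cytokine production. In overnight tuberculosis assays on thawed cells, CD154 alone can label many apparently unsensitised people as responders, and your design could share the problem. A high background makes the difference between wells noisy. With 0.6% background and 30,000 CD4 cells per well, the 95% counting error on that difference is 1.96 × √(2 × 0.006 × 0.994 / 30,000), or about ±0.12 percentage points. Non-specific activation in the peptide well comes on top of that.

Start by examining each marker in the solvent wells. Watch CD107a too, as it is also prone to high background.

Next, define responding cells as CD4 cells with at least one of IFN-γ, TNF and IL-2. Record CD154 co-expression as supporting information, and tabulate cytokine-negative CD154 cells on their own.

Test peptide against solvent for each donor from the positive and total event counts. MIMOSA, a Bayesian mixture model, is designed for this, and one-sided Fisher's exact tests with Benjamini–Hochberg correction are a reasonable fallback. Shortlist donors who reach a false discovery rate of 0.01 or below and also have at least three times their solvent frequency. You will lose some weak responders.

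Only then compare memory subsets, using the shortlisted donors. Subset proportions have no background correction, so including non-responders could turn your age comparison into one of non-specifically activated cells.

The tuberculosis evidence is slim, findings elsewhere are mixed, and the cause of the signal is unsettled, so it may not carry over to cytomegalovirus. Your plasma lets you check. Determine serostatus, then see how well CD154 alone and the cytokine rule each separate seropositive from seronegative donors handled identically. Solvent wells cannot show what pp65 peptides do to cells from an uninfected person.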